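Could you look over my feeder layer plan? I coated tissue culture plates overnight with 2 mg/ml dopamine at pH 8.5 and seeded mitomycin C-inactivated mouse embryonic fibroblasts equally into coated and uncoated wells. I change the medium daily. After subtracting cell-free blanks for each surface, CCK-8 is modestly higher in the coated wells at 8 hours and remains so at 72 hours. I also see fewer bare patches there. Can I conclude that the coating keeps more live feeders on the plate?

Your feeders are mitomycin-inactivated, so they are not dividing on either surface. That makes the ordinary reading appropriate: the higher signal, together with the fuller layer, indicates that more live cells attached and stayed.

The concern with polydopamine arises in multiplying cultures. On plastic that already supports growth, contact with a substantial coating of polydopamine alone can improve attachment but slow division. The signal then starts above control and drops below it over 24–72 hours, as fewer cells accumulate with similar activity per cell. Free polydopamine need not show this effect. Your control cells cannot pull ahead by dividing faster, so that cause of a reversal is absent.

Go ahead as planned. Keep the readings within the linear range, divide each coated value by the uncoated value from the same time, and report the mean and spread across independent platings. Choose the coated plates if the advantage repeats.

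Reports of the slowdown vary between labs. If you later grow dividing cells directly on this coating, check with a three-day series of cell counts.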